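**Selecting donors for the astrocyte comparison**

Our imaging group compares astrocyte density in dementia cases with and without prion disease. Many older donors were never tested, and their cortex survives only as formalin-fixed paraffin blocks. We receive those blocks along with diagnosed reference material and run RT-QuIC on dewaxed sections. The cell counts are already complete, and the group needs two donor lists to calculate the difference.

Misassigned donors blur the comparison. Loading extra tissue to compensate for fixation can cause this, because negatives may react at 10⁻² or 10⁻³. Whether they do varies between laboratories.

1. Fit a new blade to shave off each block's surface, then another to collect tissue. This guards against transferring prions between donors.
2. Titrate reference positives, weak ones included, and dozens of negatives across 10⁻² to 10⁻⁸. Small panels miss sporadic reactions. Match processing, including formic acid, which reduces seeding.
3. Recut and retest reactive negatives and doubtful donors using step 1. Chance reactions may disappear on repetition, but transferred prions can persist.
4. Only then adopt the one dilution that best distinguishes the references, starting from 10⁻⁴ tissue (1:1,000 of 10% homogenate). Diluting away contamination would sacrifice weak cases.
5. List donors as positive when at least two of four wells rise and their averaged maxima exceed the negative mean plus five standard deviations. Test this rule on independent references first, because calibration samples flatter it.
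6. Withhold unresolved donors from both lists. Single-well reactions need four additional wells, judged with the originals, and reactions seen only in concentrated homogenate need immunohistochemistry.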